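When a measurement relies on cells to generate its signal, any treatment that changes that step will seem to change the thing measured.

In yeast, recycling of the endoplasmic reticulum is followed through cleavage of a fluorescent tag in the vacuole. DTT stimulates recycling but probably also hinders cleavage, so it can rank below starvation even when it is the stronger trigger.

In cancer cell cultures, senescence is detected with a stain made by a lysosomal enzyme. Bafilomycin can almost erase the stain, probably by disabling that enzyme, so cells that remain enlarged and keep their arrest markers go uncounted.

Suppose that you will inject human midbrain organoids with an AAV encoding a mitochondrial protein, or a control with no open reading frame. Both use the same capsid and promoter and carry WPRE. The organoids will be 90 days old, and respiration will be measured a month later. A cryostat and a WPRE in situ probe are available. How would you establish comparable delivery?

The available probe detects something that cells must make and maintain, and the two groups may not do so equally well. Match the parts:

- **Quantity wanted:** recycling, senescence, and now vector delivery.
- **Step relied on:** tag cleavage, enzyme activity, and now RNA accumulation.
- **Likely interference:** DTT, bafilomycin, and now the missing reading frame.
- **False conclusion:** little recycling, no senescent cells, and now too little control vector.

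In rat substantia nigra, a null AAV gives weak, punctate WPRE labeling while its coding partner fills cells, even when more null is given. Nuclear retention or faster RNA decay is the probable reason. In organoids, this remains a suspicion to test.

Base your comparison on spread and vector DNA. Match doses by droplet digital PCR, and set a threshold that detects single puncta, using uninjected organoids for background. Measure the fraction of each serial section lying within labeled territory, and assay DNA in washed sister organoids collected early. If both measures agree between groups while the control stays faint and speckled, accept delivery as comparable and leave the dose alone.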